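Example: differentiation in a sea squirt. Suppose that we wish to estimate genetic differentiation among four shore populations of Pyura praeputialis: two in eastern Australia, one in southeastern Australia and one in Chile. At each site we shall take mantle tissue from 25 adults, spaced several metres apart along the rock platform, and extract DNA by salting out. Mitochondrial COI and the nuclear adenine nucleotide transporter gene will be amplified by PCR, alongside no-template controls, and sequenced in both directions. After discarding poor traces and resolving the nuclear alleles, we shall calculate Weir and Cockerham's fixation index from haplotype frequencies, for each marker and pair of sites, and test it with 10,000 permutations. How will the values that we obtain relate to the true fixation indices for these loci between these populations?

The alleles first pass from the shore into a sample. Twenty-five adults supply 25 mitochondrial and 50 nuclear copies, so a haplotype at a frequency of 0.5 is measured with a standard error of about 0.10 or 0.07. Rare haplotypes will be left behind, and even identical populations will appear to differ. However, Weir and Cockerham's estimator subtracts the variance expected from finite sampling, and the permutation test allows for it. Spacing the animals also limits the collection of relatives. Having few sites would restrict claims about whole regions, but the question concerns these four populations.

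The alleles next pass through extraction and PCR. Mantle lies inside the tunic, away from fouling organisms, and salting out loses DNA without favouring any allele. Reagent contamination should show in the controls, while foreign sequences or COI pseudogenes would usually be recognisable by their divergence or broken reading frames. Primer mismatches could hide alleles, but these would have to be common and unevenly distributed to matter, and nothing here suggests that.

The last opportunity for selective loss is in reading the traces. If the nuclear fragment spans an intron, length heterozygotes give overlapping peaks beyond the indel. Discarding many of these would favour the commoner length class. Such traces are distinctive, however, and reads from both directions usually allow them to be resolved at the planned allele-resolution step. Occasional failures or phasing errors among rare haplotypes will barely move the index.

The values should therefore be approximately unbiased estimates of the true haplotype-frequency fixation indices. As a rough guide, they will scatter by a few hundredths where differentiation is weak, and by up to about 0.1 where it is strong. Undifferentiated pairs may give slightly negative values. COI and the nuclear gene need not agree, because each locus has its own true index.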